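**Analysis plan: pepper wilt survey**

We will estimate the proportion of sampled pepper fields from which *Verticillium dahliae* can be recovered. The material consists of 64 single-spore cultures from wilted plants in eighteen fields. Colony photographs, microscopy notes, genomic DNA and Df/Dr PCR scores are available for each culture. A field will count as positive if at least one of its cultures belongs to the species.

Conventional scoring accepts suitable morphology plus a 490 bp band, which can inflate prevalence because *Gibellulopsis nigrescens* also inhabits pepper, looks similar and can amplify. *V. isaacii* and *V. longisporum* A1/D1 may also react. We will therefore sequence all cultures with ITS1/ITS4 and construct a bootstrapped tree of the reads and authenticated references, rooted on *G. nigrescens*. Only cultures grouping with *V. dahliae* and testing negative for *V. longisporum* by controlled A1f/A1r PCR will count. Because specificity evidence is limited, we will also challenge Df/Dr with verified *G. nigrescens* DNA.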